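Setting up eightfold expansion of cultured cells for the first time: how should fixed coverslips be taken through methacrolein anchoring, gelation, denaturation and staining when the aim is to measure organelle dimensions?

Use a modified Magnify protocol with brief, separate anchoring. Start with lightly fixed cells, typically 4% PFA for ten minutes. Adding 0.1% glutaraldehyde preserves mitochondria and ER better, while centrioles expand better after cold methanol.

In a fume hood, anchor in 0.1% methacrolein for 7 to 10 minutes at 37 °C, then promptly wash three times in PBS, five minutes each. Longer anchoring can leave dense structures less expanded than the gel, probably through overfixation.

Prepare 34% sodium acrylate, 10% acrylamide, 12% DMAA, 0.0001% bisacrylamide and 1% NaCl in PBS. On ice, add 0.15% each of TEMED and APS, with APS last. Immediately invert the coverslip onto a drop between spacers and leave it for an hour at 37 °C in a humid chamber.

Cut an asymmetric piece so you can identify the cell side, and measure it. Denature for 90 minutes at 85 °C in 200 mM SDS, 200 mM NaCl and 50 mM Tris, pH 6.8. Wash thoroughly in PBS with 0.1% Triton. Apply primary overnight at twice the usual concentration, wash, and give the secondary three hours. Wash again, expand in water until the size stabilises, and image cells down on polylysine-coated glass. Dilute PBS will bring an oversized gel back towards eightfold.

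Divide dimensions by each gel's measured expansion factor. This anchoring time suits centrioles, but organelles differ, so check yours against an unexpanded or published measurement. If they come out small, compare 3, 7, 10 and 20 minutes of anchoring, and lighten fixation.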